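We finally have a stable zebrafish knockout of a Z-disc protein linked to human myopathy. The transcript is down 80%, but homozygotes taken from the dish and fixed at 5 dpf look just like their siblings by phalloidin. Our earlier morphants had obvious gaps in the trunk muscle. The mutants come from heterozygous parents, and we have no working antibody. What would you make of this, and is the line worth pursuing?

I'd pursue it, since Z-disc mutants can look normal until their muscle is stressed. I'd consider these explanations in order:

1. The defect needs load or age. Swim larvae in about 1% methylcellulose for a few hours, compare birefringence before and after, then genotype. Do this first, and raise some for adult histology.
2. Paralogs compensate, which mutant transcript decay can trigger. Check them by qPCR and target upregulated ones with CRISPR.
3. The morphant gaps were off-target. Inject mutants with the morpholino; gaps in a true null suggest toxicity, while protection suggests compensation.
4. Some protein remains, through exon skipping or maternal supply. Sequence the cDNA and examine offspring of homozygous mothers.

If these remain inconclusive, delete the promoter or whole locus, which avoids triggering compensation through transcript decay.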